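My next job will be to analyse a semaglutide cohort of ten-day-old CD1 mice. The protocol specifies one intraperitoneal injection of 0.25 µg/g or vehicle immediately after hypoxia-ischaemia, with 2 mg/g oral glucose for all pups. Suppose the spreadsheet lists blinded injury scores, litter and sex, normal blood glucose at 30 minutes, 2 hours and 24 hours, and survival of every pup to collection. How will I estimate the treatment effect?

Each score reflects the damage left by the insult, modified by treatment and by variation between pups and litters. With semaglutide, that comparison can mislead when the 0.5 µg/g dose is borrowed from exendin-4. Pups then become hypoglycaemic, scores fail to improve, and any extra deaths scored as maximal injury pull the average upwards.

My cohort already has the lower dose with oral glucose. Its readings are normal throughout, and no deaths enter the average. The controls receive the same supplement, so the groups differ only in the drug. I can take the scores at face value.

I'll plot every pup's score by treatment and run the planned comparison, using an ordinal model that allows for litter and sex. I'll report the effect with its confidence interval, give the group sizes and state that all animals survived. If the treated pups have convincingly lower scores, I'll conclude that semaglutide protected them and write it up that way.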